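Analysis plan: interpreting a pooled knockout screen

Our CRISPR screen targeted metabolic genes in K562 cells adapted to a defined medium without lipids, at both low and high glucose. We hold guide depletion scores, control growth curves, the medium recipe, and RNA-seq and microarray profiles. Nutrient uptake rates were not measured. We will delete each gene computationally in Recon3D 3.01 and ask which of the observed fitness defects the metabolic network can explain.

A hasty analysis could label fatty acid synthesis genes dispensable, because a default triglyceride sink supplies fat that our medium lacks. Simply closing it abolishes growth even without a deletion. Biomass phospholipids need Rtotal, Rtotal2 and Rtotal3, and the model cannot make these generic groups from real acyl-CoAs. We will repair that gap before scoring genes.

1. We will close sinks, demands and all uptake except medium ingredients and oxygen, retaining default secretion bounds.

2. We will make the essential change by adding, in the cytosol, stearoyl-CoA + oleoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, plus Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Measured fatty acid composition, if obtained, will replace the assumed equal ratio, with CoA kept balanced.

3. Temporary demands will test each donor, because any blocked donor disables the pool. The octadecadienoyl isomer needs care, as human cells cannot make linoleate. We will then confirm phospholipid production and growth, and check that neither ATP nor carbon appears with all uptake shut.

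4. Uptake bounds calculated as concentration over culture time can overstate glucose dependence. If controls grow similarly in both media but predictions diverge, we will add expression limits. Zero RNA-seq values, which can abolish growth, will become (gene's array intensity ÷ array median) × RNA-seq median. Unmatched genes will receive the highest observed value.

5. Reaction scores will sum isoenzymes and take the minimum across subunits. Each permitted direction will be capped at α × score, leaving reactions without genes alone. We will reduce α from a nonlimiting value until the control pattern is matched, then test this fit on separate cultures.

6. We will simulate each deletion and compare its relative growth with guide depletion.

Experimental support for this approach is thin, and feasible growth does not validate lipid fluxes. We will therefore check lipid gene predictions with individual knockouts.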